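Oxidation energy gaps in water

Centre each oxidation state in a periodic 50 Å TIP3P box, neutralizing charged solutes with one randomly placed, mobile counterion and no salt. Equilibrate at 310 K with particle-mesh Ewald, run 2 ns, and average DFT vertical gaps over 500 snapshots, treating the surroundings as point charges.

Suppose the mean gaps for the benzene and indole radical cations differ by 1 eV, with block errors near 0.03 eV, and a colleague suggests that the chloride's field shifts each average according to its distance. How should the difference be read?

Your colleague's concern looks serious if the chloride is considered alone. Its bare Coulomb contribution is 14.4 eV divided by the distance in ångströms, or about 0.7 eV at 20 Å. Using a freely wandering counterion relies on the medium screening that field, which could fail in a nonpolar solvent or a protein interior.

Equilibrated water does provide the screening. Its dipoles orient around the chloride, and those same waters enter your DFT calculation as point charges. Although the electron transfer is vertical, this arrangement exists beforehand, so the static dielectric constant, roughly 80 to 100 for TIP3P, applies to the mean field. The distance-dependent shift is therefore around 0.01 eV at 20 Å and 0.02 eV at 10 Å. Offsets from using a finite box should largely cancel between two centred solutes of equal charge in identical boxes.

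Contact pairing is where that estimate could break down. However, one chloride in this box is only about 13 mM, and these delocalised monovalent cations should bind it weakly. A 6 Å sphere occupies less than 1% of the box. Even a 0.2 eV shift in 5% of the frames would move the mean by only 0.01 eV. Chloride also diffuses roughly 50 Å in 2 ns, so it will not stay near its starting position.

Read the 1 eV as a real difference between the two hydrated solutes within this model, with a statistical uncertainty of about 0.04 eV. The chloride probably contributes a few hundredths of an electronvolt at most, and benzene should have the larger gap. This is a difference in vertical gaps, so to compare oxidation free energies under linear response, average the neutral-state and cation-state mean gaps for each molecule first.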